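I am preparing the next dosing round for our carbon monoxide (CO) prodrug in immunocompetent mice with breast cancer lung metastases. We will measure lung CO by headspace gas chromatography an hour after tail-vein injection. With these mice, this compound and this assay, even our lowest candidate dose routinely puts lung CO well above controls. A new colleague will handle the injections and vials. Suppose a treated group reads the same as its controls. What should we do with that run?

A headspace reading comes at the end of a chain: the compound is dissolved and injected, CO reaches the lung, and gas from the collected tissue is held in a vial until it is measured. A break anywhere can erase the difference between groups.

There are settings where a flat value is compatible with a successful dose. CO-116 in C57BL/6 mice with EO771.lmb metastases can slow tumors with no measurable rise at one hour. However, your lowest dose already gives a large rise in the same mice with the same assay. For you, losing that rise points to a dosing or assay failure, and ordinary troubleshooting is right.

1. Put the run on hold, and keep the dosing solution, remaining samples and instrument records.

2. Run a CO standard and a tissue-free blank. A weak standard suggests an instrument or calibration fault, while a high blank indicates background contamination.

3. Run a CO-spiked lung homogenate through the whole procedure. If recovery is poor, inspect the seals, septa and transfer steps. Repair the assay before using more animals.

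4. Review the collection times and the delay before sealing each vial, and check the labels and tissue amounts used for normalization.

5. If the measurement is sound, examine dosing. Recalculate the concentration and volume, check the stock's identity and storage, and establish how long the solution stood before use. Have an experienced colleague observe the injections for missed veins.

6. Correct whatever you find, then repeat your lowest dose with freshly prepared compound and concurrent controls, sampling at the usual hour.

7. Record which animals may have been underdosed, so that their tumor growth is not taken as a fair test of the intended dose.

Treat the flat run as a technical failure, and resume the dosing round once the blank and spike pass and your usual rise in lung CO is back.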